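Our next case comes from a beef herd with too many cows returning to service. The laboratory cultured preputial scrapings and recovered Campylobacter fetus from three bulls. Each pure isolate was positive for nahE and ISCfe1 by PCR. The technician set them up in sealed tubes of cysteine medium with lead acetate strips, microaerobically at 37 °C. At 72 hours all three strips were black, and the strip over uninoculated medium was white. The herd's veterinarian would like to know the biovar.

Report all three as Campylobacter fetus subsp. venerealis biovar intermedius, and do it today. The two PCR markers together establish the subspecies, and within that subspecies, making hydrogen sulfide from cysteine identifies intermedius.

Some of you will remember that three days can be too soon for this test, so think about which result that warning concerns. Roughly a fifth of intermedius isolates have yet to mark the paper by then, and they can be mistaken for biovar venerealis. Had one of these bulls given us a white strip, we would have left his biovar pending, looked again on day five, and run the L-cysteine transporter PCR if it was still white.

But our strips are already black. The gas has been made, and two more days cannot undo that. The cultures are pure and the blank stayed clean, so we have no reason to blame contamination or the medium. The ordinary reading answers the veterinarian's question. Write down the method and the 72-hour incubation, and send the report.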